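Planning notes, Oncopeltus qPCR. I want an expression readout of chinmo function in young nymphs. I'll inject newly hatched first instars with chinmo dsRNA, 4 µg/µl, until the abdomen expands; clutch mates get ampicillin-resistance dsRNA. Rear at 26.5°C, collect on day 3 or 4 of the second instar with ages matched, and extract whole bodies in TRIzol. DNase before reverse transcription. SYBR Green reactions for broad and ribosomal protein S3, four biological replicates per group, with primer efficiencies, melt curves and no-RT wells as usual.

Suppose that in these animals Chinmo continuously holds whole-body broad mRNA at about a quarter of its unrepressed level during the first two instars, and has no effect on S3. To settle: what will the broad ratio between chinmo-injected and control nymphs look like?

Removing a fourfold repression should raise broad about fourfold, or two cycles earlier after normalising to S3.

Could the knockdown fade before collection, letting broad fall back? That would require Chinmo to recover within roughly a week of injection. RNAi in Oncopeltus is systemic and commonly lasts through several molts, and this is a large dose for a hatchling, so one molt and modest growth are unlikely to exhaust it. Repression is also continuous, so there is no brief window to miss.

I expect broad to be clearly higher in chinmo-injected nymphs, with a ratio approaching 4, and somewhat below that if some Chinmo remains. Keep the single injection and the collection date.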